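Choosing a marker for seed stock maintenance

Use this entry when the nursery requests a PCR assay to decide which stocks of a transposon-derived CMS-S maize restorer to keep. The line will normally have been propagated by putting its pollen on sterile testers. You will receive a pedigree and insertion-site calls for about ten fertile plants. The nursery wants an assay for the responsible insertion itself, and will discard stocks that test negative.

Most people would first design primers for an insertion shared by all ten plants. That can leave the nursery tracking the wrong locus. Mutations in many genes restore CMS-S pollen, and each pollination selects new ones, so a fertile plant may truly lack the original restorer. More reads cannot fix this.

1. Allow absences from the start, because later checks cannot rescue a discarded candidate. With n plants and an independent exception rate e, demanding a perfect match loses the causal insertion with probability 1 − (1 − e)^n. For ten plants at an assumed 5%, that is about 40%.

2. Choose the smallest allowance k for which the binomial probability of at most k exceptions exceeds 95%. Here that means requiring eight of ten. The true rate is poorly known, so revise it as you genotype.

3. Rank by concordance, keeping near misses even beside perfect matches. Count absences throughout one pedigree branch as one possible event, since new restorers are inherited.

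4. Genotype a larger family, confirm noncarriers by PCR, and cross them to known carriers to test allelism. For homozygous seed-lethal restorers, two CMS-S heterozygotes give about half defective kernels if allelic, and normal kernels otherwise. Only an allelic noncarrier counts against the candidate. This test does not work without a seed phenotype.

5. Separate linked candidates, because even distant insertions can travel together. Pollinate a carrier with a normal-cytoplasm nonrestorer and see which insertion accompanies roughly 50% starch-filled pollen in recombinants.

6. Confirm the gene with independent alleles that restore fertility and fail to complement the seed phenotype. A 5′ untranslated region insertion without a phenotype settles nothing, since the gene may still work.

7. Release the assay with a note that occasional fertile plants may test negative. These need an allelism test before anyone blames the marker.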